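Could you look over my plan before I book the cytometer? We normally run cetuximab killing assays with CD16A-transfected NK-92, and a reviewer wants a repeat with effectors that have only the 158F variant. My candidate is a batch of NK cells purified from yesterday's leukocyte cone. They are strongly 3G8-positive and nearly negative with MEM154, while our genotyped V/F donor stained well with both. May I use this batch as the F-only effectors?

The natural first move is to take the dim MEM154 result at face value, and here you should. It would be unsafe for your NK-92 transfectants, which can look dim despite expressing V, probably because their receptor is sparse. A leukocyte cone supplies primary NK cells, and your strong 3G8 signal confirms ample receptor, so the donor control is a fair comparison.

Gate live CD3-negative, CD56-dim cells, divide each antibody's geometric mean by its isotype's, and save those ratios with the control's. Then run the assay, describing the effectors as F/F by phenotype.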